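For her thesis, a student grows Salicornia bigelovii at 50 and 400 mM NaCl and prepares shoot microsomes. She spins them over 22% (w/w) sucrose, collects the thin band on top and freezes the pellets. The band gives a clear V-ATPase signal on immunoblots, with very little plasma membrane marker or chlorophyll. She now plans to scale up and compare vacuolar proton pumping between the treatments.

**Question 1. Does her blot show that she has recovered most of the tonoplast?**

No. It describes the band's purity but says nothing about what sank. Her step has a density of about 1.09 g/mL, whereas tonoplast in these shoots bands at an estimated 1.11–1.13 g/mL, or 26–31% sucrose. Most is probably in her frozen pellets, which she should blot. Scaling up would leave her comparing small, possibly unrepresentative portions of the membrane.

**Question 2. How should she decide what to collect?**

She should locate the tonoplast in each treatment before choosing steps. First, she matches the homogenization buffer to measured sap osmolality with sucrose, holding EDTA and magnesium constant because ribosome retention changes endoplasmic reticulum density. She then spins fresh microsomes through continuous 20–45% sucrose for about 14 hours at 100,000 × g and 4°C.

Next, she divides each gradient into twelve equal fractions and measures weight percent sucrose, w, by refractometry. Density at 20°C is approximately 0.998 + 0.0038w + 0.000017w² g/mL, so 28% corresponds to about 1.12. She probes every fraction for V-ATPase, P-type H⁺-ATPase and PsbA, which mark tonoplast, plasma membrane and thylakoids respectively.

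Finally, she pools the V-ATPase peak, or places steps just either side of its density and harvests between them. Her readings override the quoted range, which was inferred from fraction positions.

**Question 3. What must she verify before comparing pumping rates?**

She should divide each fraction's total tonoplast marker by the sum across all fractions, and consider that share alongside activity per milligram. She also needs mitochondrial and endoplasmic reticulum markers, since denser fractions may be less pure. Pumping in these deeper fractions has not been established, so she must demonstrate bafilomycin-sensitive fluorescence quenching and its reversal by ammonium. She should avoid carbonate and urea washes, which would leave the vesicles leaky and inactive.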